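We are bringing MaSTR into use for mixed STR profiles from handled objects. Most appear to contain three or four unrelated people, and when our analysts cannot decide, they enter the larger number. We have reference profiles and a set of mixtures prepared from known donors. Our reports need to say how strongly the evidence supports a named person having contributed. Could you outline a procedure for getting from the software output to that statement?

The usual choice is the figure labelled "sub-source", but in MaSTR that is the Simple LR, which combines loci without keeping the person in one contributor position. Whenever your analysts round up wrongly, expect it to exceed 1 for people who left no DNA, even in good samples.

Specify the Overall LR in your template instead, after checking your version's definitions. Despite its "sub-sub-source" label, it answers your question. For each of the N unknown positions, it multiplies the person's LRs across all loci, then sums those products and divides by N. Non-contributors should stay under or close to 1 even after overcounting.

The supporting data are thin, so measure the effect yourselves. Run your prepared mixtures at the correct count and one either side, recording both LRs for donors and many simulated non-contributors. No more than about one non-contributor in a hundred should reach 100, and values persistently above 1 need investigating.

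In casework, run every plausible count and disclose changed conclusions, since rounding down can exclude real donors. Check that repeat runs agree within about tenfold, and reamplify trace samples where possible.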